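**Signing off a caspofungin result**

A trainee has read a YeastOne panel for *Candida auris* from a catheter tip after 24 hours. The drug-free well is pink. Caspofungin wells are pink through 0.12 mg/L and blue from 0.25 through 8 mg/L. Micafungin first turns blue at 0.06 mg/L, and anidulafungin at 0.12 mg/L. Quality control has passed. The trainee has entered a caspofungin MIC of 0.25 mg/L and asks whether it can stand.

Pink signals metabolic activity, which *C. auris* can sustain even while caspofungin suppresses its growth. That becomes a problem when the row never changes color, and such a row must be read at about 50% growth reduction from the control.

This row turns blue at 0.25 mg/L and stays blue, so the ordinary color endpoint applies and no growth reading is needed. Accept the trainee's entry. Neither micafungin nor anidulafungin is over the 0.25 mg/L screening value for an *FKS1* mutation, so sign off the panel as usual.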